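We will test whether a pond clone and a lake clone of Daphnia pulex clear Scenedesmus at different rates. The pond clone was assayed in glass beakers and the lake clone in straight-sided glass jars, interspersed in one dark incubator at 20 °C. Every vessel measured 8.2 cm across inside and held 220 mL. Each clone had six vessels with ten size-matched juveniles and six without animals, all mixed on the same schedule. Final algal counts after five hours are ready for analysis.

The beakers and jars share an internal diameter and a fill volume, so both held water about 4.2 cm deep, with a depth-to-diameter ratio of 0.51. Assigning each clone its own glassware would be a problem if that ratio differed. Cladocerans swim more slowly and clear less in relatively deep, narrow water, which could pass for a clonal difference even after control correction. Here both clones swam in water of the same shape, so the standard analysis will proceed without a vessel calibration.

1. We will average the final algal densities in each clone's grazer-free vessels to obtain Cc.
2. For each grazed vessel, with final density Cg, we will calculate clearance as V × ln(Cc/Cg)/(Nt). With V = 220 mL, N = 10 animals and t = 5 hours, the result is in millilitres per animal per hour.
3. We will plot the six values per clone and compare them with Welch's t-test, treating the vessel as the replicate.
4. We will report the difference between clones with its 95% confidence interval.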